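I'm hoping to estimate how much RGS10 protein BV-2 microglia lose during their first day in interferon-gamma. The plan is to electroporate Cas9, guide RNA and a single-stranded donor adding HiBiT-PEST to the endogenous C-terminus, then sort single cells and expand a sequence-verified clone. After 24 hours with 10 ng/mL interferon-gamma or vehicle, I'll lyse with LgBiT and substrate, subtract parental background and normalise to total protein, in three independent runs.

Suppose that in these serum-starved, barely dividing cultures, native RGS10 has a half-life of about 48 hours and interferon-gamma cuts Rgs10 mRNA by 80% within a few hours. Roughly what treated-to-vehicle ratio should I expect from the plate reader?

Let's start with the native protein. If synthesis falls promptly to 20%, the level approaches 0.2 at a rate set by degradation. After 24 hours with a 48-hour half-life and little division, about 71% of the gap remains, so we get 0.2 + 0.8 × 0.71, or roughly 0.77. Allowing a few hours for the mRNA to fall brings us to about 0.8.

Now suppose the plate gives a very different number, although the sequence, background and replicates all look fine. Could editing have disrupted the interferon response? A small C-terminal insertion leaves the promoter and normally the 3′ untranslated region intact, so that is unlikely, and qPCR against parental cells would check it.

What those controls cannot see is the lifetime of the tagged protein. PEST is a degradation signal, included to make reporters turn over quickly, and we have fused it to RGS10 itself. We should expect a half-life of hours in place of two days. Normalising to vehicle cancels the lower starting abundance, but not the faster approach to the new steady state. With a rough half-life of three hours, we get essentially 0.2 by the next day. Six hours gives about 0.25 to 0.3, and even twelve hours gives about 0.4 to 0.45. The tag would have to be nearly ineffective for us to recover the native answer.

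So we should expect a treated-to-vehicle ratio of roughly 0.2 to 0.3, largely tracking the mRNA. That would suggest a 70 to 80% loss when native RGS10 has fallen by only about 20 to 25%. To measure native loss, we should knock in HiBiT without PEST and confirm that its turnover matches the untagged protein, or use a quantitative RGS10 immunoblot in parental cells.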